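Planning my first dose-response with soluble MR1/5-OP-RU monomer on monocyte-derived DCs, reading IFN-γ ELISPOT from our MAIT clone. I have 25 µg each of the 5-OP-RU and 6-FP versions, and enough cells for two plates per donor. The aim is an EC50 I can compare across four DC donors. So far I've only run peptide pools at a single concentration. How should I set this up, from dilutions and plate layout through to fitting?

Run one range-finding plate first, using ten tenfold dilutions from 5 µg/ml (roughly 100 nM), since the EC50 on DCs can be below 1 pM. In triplicate at 100 µl per well, that uses about 2.5 µg of each monomer, including overage. Then centre ten threefold dilutions on the midpoint, making sure you cover both plateaus.

- Freeze single-use monomer aliquots at −80°C and dilute just before use in low-binding tubes.
- Start with 10,000 DCs and 500 clone cells per well, aiming for 200 to 400 spots at plateau. Pulse the DCs for two hours, add the clone and incubate for 18 hours.
- Give each plate a complete, independently diluted curve, with 5-OP-RU in rows B to D and matching 6-FP in E to G.
- Use spare wells for DCs plus clone (your background), each alone, medium, PHA, and anti-MR1 versus isotype at a middle dose.
- Plot 6-FP as its own curve. The tetramer form can stimulate at high doses on DCs, and monomer may too. Note any upturn for each donor, and claim ligand specificity only below it.
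- Fit a four-parameter logistic to unsubtracted 5-OP-RU counts against log concentration, excluding confluent wells. Compare donors by log EC50 with confidence intervals, and report maxima too. Duplicate plates show how much difference is merely technical.

Use one frozen batch of clone throughout, rested overnight, so its drift doesn't masquerade as donor variation. Call the result an apparent EC50, since ligand transfers to the DCs' own MR1. If there's no upper plateau, compare the dose giving a fixed spot count instead.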